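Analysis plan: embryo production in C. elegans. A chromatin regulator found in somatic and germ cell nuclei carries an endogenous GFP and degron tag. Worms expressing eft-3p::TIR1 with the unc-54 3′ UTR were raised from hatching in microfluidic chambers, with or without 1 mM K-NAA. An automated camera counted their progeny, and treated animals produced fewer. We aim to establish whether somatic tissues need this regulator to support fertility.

Progeny counts cannot locate the requirement, because this nominally somatic driver can strongly deplete germline protein too. Reports differ between labs, so we will check by imaging marked germ cells under our chamber conditions. The fraction remaining is (test − background)/(reference − background), with tagged worms lacking TIR1 as reference and untagged worms carrying driver and marker as background. We will then compare germline depletion (sun-1p) with intestinal (ges-1p) and sheath (lim-7p) depletion, measuring each likewise. We will claim somatic action only if somatic depletion lowers progeny counts while germline protein is preserved.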